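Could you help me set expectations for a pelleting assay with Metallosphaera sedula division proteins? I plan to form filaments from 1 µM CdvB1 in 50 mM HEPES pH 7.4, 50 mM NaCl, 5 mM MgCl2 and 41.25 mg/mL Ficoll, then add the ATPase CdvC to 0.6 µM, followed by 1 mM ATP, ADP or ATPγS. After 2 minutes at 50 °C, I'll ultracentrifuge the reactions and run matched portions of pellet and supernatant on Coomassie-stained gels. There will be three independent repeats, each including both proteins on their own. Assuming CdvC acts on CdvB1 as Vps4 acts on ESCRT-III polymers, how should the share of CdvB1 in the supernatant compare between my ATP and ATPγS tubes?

You should see a larger share of CdvB1 in the supernatant with ATP than with ATPγS. The ATPγS tubes should resemble the ADP and CdvB1-only tubes, with filaments in the pellet and only the background of unassembled protein remaining soluble.

Vps4 dismantles ESCRT-III polymers by pulling subunits through its central pore, which takes repeated cycles of ATP hydrolysis. If CdvC does the same, ATP will let it release monomers or small oligomers that sediment poorly. ATPγS can support assembly of the ATPase and binding to filaments, but is generally hydrolysed too slowly to drive much disassembly in two minutes. Some CdvC may therefore accompany the filaments into that pellet, which you can judge against your CdvC-only control.

You might wonder whether two minutes at 50 °C is enough for an enzyme from an organism that grows best near 75 °C. CdvC will probably run below its top speed, but it has little work to do. At 0.6 µM, it can form up to 0.1 µM hexamer, or one ring for every ten CdvB1 subunits. Each ring would need to remove only about three subunits in two minutes to shift roughly 30% of the CdvB1, a change you could see on a gel. The enzyme would have to be nearly inactive to miss that, which is unlikely at 50 °C. Your 1 mM ATP is in thousandfold excess over CdvB1, with ample magnesium to support hydrolysis.

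For each tube, divide the CdvB1 supernatant band intensity by the sum of its supernatant and pellet bands, and compare conditions within each repeat. The ATP pellet need not disappear. A consistent rise in the soluble share with ATP, while ATPγS stays near baseline, is the expected signature of hydrolysis-driven disassembly.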